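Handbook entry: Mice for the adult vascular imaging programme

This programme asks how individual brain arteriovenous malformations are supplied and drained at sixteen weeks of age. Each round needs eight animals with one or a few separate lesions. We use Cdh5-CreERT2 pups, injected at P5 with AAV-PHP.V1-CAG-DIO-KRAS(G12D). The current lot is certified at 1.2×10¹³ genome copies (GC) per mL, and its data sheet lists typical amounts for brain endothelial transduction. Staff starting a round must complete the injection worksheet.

A worksheet hurriedly scaled down from the data sheet will produce overcrowded brains and early deaths. Even 1×10⁹ GC gives nearly 60 lesions, because amounts for widespread transduction far exceed what lesion initiation needs.

1. Calculate dose as desired mean count × 1.6×10⁷ GC. **Start near 3×10⁷ GC**, which gives about two lesions and permits adult survival.
2. Check sixteen-week counts and survival at 1×10⁷, 3×10⁷ and 1×10⁸ GC for every lot, because the formula is provisional and titres differ.
3. Dilute 1:100, 1:10 and then 1:4 in PBS with 0.001% Pluronic F-68. Serial steps reach 3×10⁹ GC/mL without tiny pipetting volumes.
4. Inject 10 µL retro-orbitally under anaesthesia, alongside 100 µg subcutaneous tamoxifen in corn oil. The dose assumes both happen at P5.
5. Enrol twelve Cre-positive pups plus spares, allowing for 15% lesion-free brains and an assumed 20% mortality.
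6. Examine whole brains, since lesion sites are unpredictable. Dozens of lesions or deaths near weaning indicate excess vector, so reduce it at least tenfold.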